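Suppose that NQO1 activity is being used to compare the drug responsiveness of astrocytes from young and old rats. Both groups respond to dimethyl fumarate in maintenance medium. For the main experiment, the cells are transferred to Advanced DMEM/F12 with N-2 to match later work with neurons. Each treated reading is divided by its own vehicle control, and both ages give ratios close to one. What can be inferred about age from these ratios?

Start with how each ratio arises. Let V be vehicle activity in maintenance medium, and suppose the drug drives activity to a fixed ceiling C. Maintenance induction is then F₀ = C/V.

If another medium multiplies the baseline by B, its vehicle wells read BV. Treated wells still read C, so

F = C/(BV) = F₀/B.

Once B approaches F₀, induction disappears at either age. Replication only estimates a ratio of 1 more precisely, so these ratios cannot settle the age question.

Advanced DMEM/F12-based medium can raise basal Nrf2 this way in human astrocytes. That evidence is slim, and rat cells need their own check. For each age, run vehicle and 40 µM dimethyl fumarate for about 30 hours in maintenance medium, the current medium and Neurobasal/B-27, matching density and timing. Obtain B by dividing each vehicle activity by V. Verify assay linearity to exclude an instrumental ceiling, and compare Nrf2 siRNA with non-targeting siRNA to attribute any rise.

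If B is high and F is near 1, change the base, trying Neurobasal/B-27 first. Compare ages where B stays near 1 and induction survives.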